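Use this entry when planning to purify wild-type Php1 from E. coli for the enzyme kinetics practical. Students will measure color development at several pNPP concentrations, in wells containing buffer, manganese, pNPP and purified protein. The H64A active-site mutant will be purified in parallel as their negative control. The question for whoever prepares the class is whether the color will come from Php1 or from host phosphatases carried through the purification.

1. Keep H64A as the control. It is unsafe when an experiment involves the kinase Ptk1, which it still dephosphorylates in vitro. These wells offer only pNPP, on which it is inactive.

2. Purify both proteins identically, so that host carryover is comparable.

3. Assay equal amounts at pH 8.0 with manganese, where wild type works. Include a protein-free blank to measure spontaneous hydrolysis.

4. If H64A exceeds the blank, purify both further. If only wild type does, attribute the color to Php1 and release the batch.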